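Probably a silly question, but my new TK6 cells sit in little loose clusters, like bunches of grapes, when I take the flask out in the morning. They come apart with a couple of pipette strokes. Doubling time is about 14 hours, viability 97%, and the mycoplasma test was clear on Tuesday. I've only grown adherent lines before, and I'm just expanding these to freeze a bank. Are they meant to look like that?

Yes, that's just how healthy TK6 cells look. They're lymphoblastoid cells, which naturally grow in loose clusters, and your doubling time and viability are right where they should be.

Keep them between about 100,000 and 1 million cells per mL, and break up the clusters before counting so that you get an accurate number. They overgrow easily at that speed, so split them harder before a weekend.

Freeze your bank while they're still growing exponentially, at around 3 to 5 million cells per vial in complete medium with 5 to 10% DMSO. Cool at about 1 °C per minute, transfer to liquid nitrogen the next day, and thaw one vial a week later to check recovery.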